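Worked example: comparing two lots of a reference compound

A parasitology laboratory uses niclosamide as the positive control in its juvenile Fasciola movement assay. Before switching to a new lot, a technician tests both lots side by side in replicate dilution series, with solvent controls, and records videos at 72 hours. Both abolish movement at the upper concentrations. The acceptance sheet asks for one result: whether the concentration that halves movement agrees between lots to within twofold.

The ordinary dose-response analysis answers this question. Movement data become misleading when they are used to estimate survival or claim killing, because motionless juveniles may still be alive. Here the acceptance criterion concerns movement itself. A paralysed fluke and a dead fluke both correctly contribute zero movement, so viability staining would not alter the decision.

For each well, calculate relative motility as 100 × treated movement / mean movement of the solvent controls at 72 hours. Using controls from the same time point matters because untreated juveniles change their activity during culture.

Plot relative motility against the logarithm of concentration, and fit a sigmoidal curve for each lot. Check that the tested concentrations bracket the halfway point and that the replicates agree reasonably well. Read off each motility IC50 with its confidence interval, and divide the value for the new lot by that for the old one.

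If the ratio lies between 0.5 and 2, the new lot meets the stated criterion. The technician records both motility IC50 values and their ratio, and signs off the lot.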